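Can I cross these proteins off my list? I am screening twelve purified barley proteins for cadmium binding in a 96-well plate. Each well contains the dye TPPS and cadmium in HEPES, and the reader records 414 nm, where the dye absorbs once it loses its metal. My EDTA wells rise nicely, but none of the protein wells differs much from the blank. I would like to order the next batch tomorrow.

Calling all twelve negative could discard real binders. Proteins can capture metal-free TPPS and move its absorbance toward the cadmium complex at 432 nm, so your reader may see no rise even when cadmium has been removed. Wells containing EDTA without protein cannot expose this.

Rerun the plate with 0.1% SDS, which suppresses the dye–protein interaction. Use final concentrations of 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate, adding the detergent after the complex forms. Add protein to about 0.05 mg/mL, avoiding bubbles. Compared with protein-free wells, a hit gains absorbance at 414 nm and loses it at 432 nm.

Set aside wells to scan cadmium-free dye with and without each protein, both with and without SDS, and check that detergent holds the peak at 414 nm. Also confirm that EDTA produces that peak with protein present, and include 0.1 mg/mL lysozyme as a nonbinder.

The recipe has had little testing, and SDS may disrupt some proteins, so verify hits and important negatives by calorimetry without dye or detergent.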